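To measure how well silenced chromatin protects DNA, yeast geneticists switch on a foreign polymerase and see how much it transcribes. Protection is strong at two hours but looks feeble after continuous induction, possibly because the enzyme exploits brief openings over many generations.

Microbiologists identifying a brown bacterial pigment look for its precursor, homogentisate. This can peak at the first hint of colour and nearly vanish as the culture darkens, probably through oxidation. A late sample then suggests the wrong pathway.

The mechanisms differ, but in both cases the informative contrast wears away while the experiment continues. Consider a worked case.

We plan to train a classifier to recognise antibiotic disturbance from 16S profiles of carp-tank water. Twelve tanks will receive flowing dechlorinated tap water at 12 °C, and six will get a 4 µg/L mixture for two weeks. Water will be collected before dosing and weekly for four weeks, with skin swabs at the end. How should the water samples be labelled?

Half of the collections after baseline fall when the stimulus has ended. The treated-to-control difference, like the contrast between silenced and unsilenced yeast, may have shrunk by then, plausibly because water exchange removes drugs and suspended bacteria. Altered skin, like the brown pigment, can outlast the signal being measured. Calling everything after dosing disturbed would put control-like profiles among the positives and probably raise false alarms.

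Sampling very early is no cure here, however. On the limited evidence available, low doses can need two weeks to shift the water clearly, and that shift can fade within one week of washout. Sequence day 14 first, and label treated water disturbed once it diverges from same-day controls. Label baselines and controls undisturbed, hold day 7 as uncertain, and provisionally mark days 21 and 28 as having no detectable disturbance. Check each date by PERMANOVA on Bray–Curtis dissimilarities, using training tanks only, and promote washout samples to disturbed only if excess divergence remains.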